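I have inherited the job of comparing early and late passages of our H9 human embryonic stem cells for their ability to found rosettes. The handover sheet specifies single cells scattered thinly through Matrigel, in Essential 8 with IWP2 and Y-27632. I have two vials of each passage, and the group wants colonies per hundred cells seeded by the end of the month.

A rosette gets counted only if its founder survives being isolated in the gel. In albumin-free Essential 8, many founders die despite ROCK inhibition, so following the sheet could mostly measure seeding losses. I will seed both passages with 1% (w/v) bovine serum albumin plus 10 µM Y-27632, leaving IWP2 in. That should protect them about as well as 10% CloneR. Since not every lab sees this gain, I will first try our H9 cells with and without albumin, using three dishes each.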